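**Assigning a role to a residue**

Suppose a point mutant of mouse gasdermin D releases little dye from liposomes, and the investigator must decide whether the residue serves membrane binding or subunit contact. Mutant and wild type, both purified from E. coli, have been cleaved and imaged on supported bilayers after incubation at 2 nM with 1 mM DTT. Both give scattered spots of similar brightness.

This resemblance cannot locate the defect, because DTT may have kept even wild type off the membrane. Reimage both proteins without reducing agents, including any carried in with caspase. Retain a wild-type DTT sample as a check, since the suppression is not universally reported.

Read spots per area first. Fewer mutant spots indicate poor retention, through failed binding or assembly, whereas normal numbers of dimmer spots suggest stalled growth. Test both preparations for S-acylation by thiol capture with and without hydroxylamine, since bacterially made cysteines may already be modified.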